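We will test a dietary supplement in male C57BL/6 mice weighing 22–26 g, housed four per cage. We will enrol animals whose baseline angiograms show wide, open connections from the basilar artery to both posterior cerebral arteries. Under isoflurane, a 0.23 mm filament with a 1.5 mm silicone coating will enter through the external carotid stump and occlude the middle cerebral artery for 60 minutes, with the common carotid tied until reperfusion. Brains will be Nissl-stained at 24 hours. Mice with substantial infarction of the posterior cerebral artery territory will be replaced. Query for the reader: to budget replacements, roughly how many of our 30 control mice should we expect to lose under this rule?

The usual reason for posterior infarction in this model is that the filament obstructs the carotid supply to the posterior cerebral artery, while the connection from the basilar side is too small to take over. C57BL/6 mice often have poorly developed connections, so losses in unselected animals can be considerable. Your angiographic screen removes those animals, however, and a rate for the strain as a whole would not describe your cohort.

Could the filament defeat a good collateral? A long coating can lie across the origin of the posterior cerebral artery and neighbouring branches. Yours is only 1.5 mm, so with the tip seated at the middle cerebral origin it should usually leave that junction clear. Even if it sits slightly short, basilar blood can reach the distal artery without passing through the blocked carotid. The 0.23 mm diameter is reasonable for mice of this weight and gives no particular reason to expect trouble.

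Tying the common carotid does reduce forward flow for the whole hour, which would matter in a mouse dependent on that route, although laboratories differ on whether the tie adds posterior infarcts in such mice. In yours, the fall in carotid pressure should draw blood through the wide connection. Marked hypotension under isoflurane could weaken this supply, and a clot could lodge beyond it, but these would be occasional accidents.

Scoring is the remaining way to lose animals. Nissl staining at 24 hours will show established infarcts well, including patches in the hippocampus or deep structures caused by obstruction of the anterior choroidal artery or small perforators. Such patches can occur despite good posterior flow, but they would not ordinarily amount to substantial infarction of the posterior territory.

Expect to lose about one of your 30 controls under this rule, with zero to two being plausible, and budget two replacements. I am fairly confident that losses will be low, although the exact figure is a judgement from the vascular anatomy. It excludes deaths and failed occlusions.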